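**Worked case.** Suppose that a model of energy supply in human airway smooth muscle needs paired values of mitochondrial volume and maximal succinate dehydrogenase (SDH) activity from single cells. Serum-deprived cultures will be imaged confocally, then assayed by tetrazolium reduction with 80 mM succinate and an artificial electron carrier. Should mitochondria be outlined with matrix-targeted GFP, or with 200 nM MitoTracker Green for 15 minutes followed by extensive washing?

Both routes put a tracer into the very structure whose function the model will treat as natural. Tracers can take part in the processes they follow, and when all samples contain one, nothing in the data exposes its contribution. In yeast, a tagged fragment used to track prion aggregates can erase a mutation's effect on their size, possibly by attracting the proteins that break them up. Tracer-free strains reveal the difference.

Here the tracer is the mitochondrial label, and the vulnerable quantity is the SDH rate. With the dye, the error is known to run downward, so the model would inherit too little enzyme capacity.

Choose GFP, which does not detectably change the rate. The proposed MitoTracker loading lowers maximal SDH activity, and neither washing nor bypassing the respiratory chain prevents this. Incubate with CellLight Mitochondria-GFP for 24 hours at 37 °C, wash, and withdraw serum for 48 hours. Select evenly labelled cells, and check 20–30 after imaging against as many unlabelled controls. Take all the model's volumes from GFP, because it gives higher densities than MitoTracker Red, and which is more accurate is unresolved.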